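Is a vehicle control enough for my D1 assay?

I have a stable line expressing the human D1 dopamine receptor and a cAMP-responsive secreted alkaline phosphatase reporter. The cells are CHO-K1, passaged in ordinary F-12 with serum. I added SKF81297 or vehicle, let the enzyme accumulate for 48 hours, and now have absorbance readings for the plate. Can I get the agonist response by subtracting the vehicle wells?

Best answer: Yes. Slow assays like this run into trouble when the host makes the receptor's ligand. PC12 cells release dopamine, for example, so once given D1 they appear to stimulate themselves, even after stable selection. They need an antagonist during growth, followed by washout and reserpine during testing. Your host is CHO-K1, which does not make and store dopamine, so neither drug is called for. Keep your usual culture conditions, subtract the mean vehicle absorbance from the mean agonist absorbance, and report the difference with its variation across replicates.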